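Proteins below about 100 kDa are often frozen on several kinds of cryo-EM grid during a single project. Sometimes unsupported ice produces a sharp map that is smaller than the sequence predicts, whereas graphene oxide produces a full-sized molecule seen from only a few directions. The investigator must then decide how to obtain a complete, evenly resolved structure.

Class averages favor abundant species, so a truncated map can coexist with an unnoticed intact minority. Abandoning the unsupported data wastes those molecules. Instead, reopen the whole stack, set aside the major partial classes, and reclassify repeatedly in 2D using more classes, rather than depending on 3D classification. Merge complete, well-resolved classes with the intact graphene oxide set when their orientations are complementary. Verify this for each protein, as supporting evidence is limited. Failing that, evaluate a brief 30–35° tilted collection, which can help even small proteins despite reduced signal.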